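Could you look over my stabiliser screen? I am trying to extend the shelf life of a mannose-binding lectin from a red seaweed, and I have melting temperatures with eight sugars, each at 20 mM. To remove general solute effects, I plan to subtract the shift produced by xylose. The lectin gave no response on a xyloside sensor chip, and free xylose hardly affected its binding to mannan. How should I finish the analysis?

Hold off on the subtraction until you have measured whether free xylose binds. Your chip cannot detect a pocket that encloses the anomeric hydroxyl, because the linker occupies that position. The mannan assay also misses that pocket if it is separate from the mannan sites. Xylose could bind as well as mannose does, and subtracting its shift would then be expected to understate specific stabilisation. Nobody knows how common this is, so check your protein.

1. Run isothermal titration calorimetry with mannose, xylose and two other candidate controls. Begin with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer.
2. Subtract sugar-into-buffer heats and fit Kd, adjusting concentrations to finish severalfold above it. Recheck flat traces at a different temperature.
3. Calculate occupancy in your screen as 20/(Kd + 20), with Kd in mM. Even a Kd of 80 mM fills a fifth of the sites, so choose a control that leaves them nearly empty.

If you have no calorimeter, compare melting temperatures across concentration series of several dissimilar sugars against buffer alone before subtracting anything.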